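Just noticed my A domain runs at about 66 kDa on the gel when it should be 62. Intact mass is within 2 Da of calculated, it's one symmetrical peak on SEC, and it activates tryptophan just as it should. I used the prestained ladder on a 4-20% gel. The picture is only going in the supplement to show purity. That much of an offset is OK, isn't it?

Yes, that's fine. An apparent 66 kDa for a 62 kDa protein is only about 6% high, well within the normal error of SDS-PAGE. Prestained markers give approximate sizes, which shift with the gel and buffer system, and proteins differ a little in how they bind SDS and migrate.

Your intact mass is far more accurate than the gel and shows that you have the expected full-length protein. The symmetrical SEC peak and tryptophan activation show that it's well behaved and functional, so there's nothing to troubleshoot and no need to rerun it.

For the supplement, I'd just do the following:

1. Show the whole lane beside the ladder, since the point is purity, and label the markers with the manufacturer's values for your buffer system.
2. Give the gel percentage, stain and amount loaded in the legend.
3. Quote the calculated and observed intact masses there too, which answers the size question before a reviewer asks it.

A sentence such as "The purified A domain (calculated mass 62 kDa) migrates at approximately 66 kDa, and its identity was confirmed by intact mass spectrometry" covers it. Go ahead and use the picture you have.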